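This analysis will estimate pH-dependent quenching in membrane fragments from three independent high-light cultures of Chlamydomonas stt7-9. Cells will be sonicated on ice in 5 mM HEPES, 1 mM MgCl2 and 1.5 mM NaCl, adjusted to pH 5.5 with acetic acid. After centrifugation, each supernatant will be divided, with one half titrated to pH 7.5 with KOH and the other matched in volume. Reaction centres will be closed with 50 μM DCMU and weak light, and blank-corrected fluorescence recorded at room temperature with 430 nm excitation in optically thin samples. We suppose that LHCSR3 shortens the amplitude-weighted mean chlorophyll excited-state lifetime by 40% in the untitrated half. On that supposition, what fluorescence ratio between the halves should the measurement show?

I am borrowing a rule from dye solutions: fluorescence follows lifetime if absorption and radiative rate stay constant. These membranes contain many emitting populations, but the area under their combined decay is still the initial amplitude times the amplitude-weighted lifetime. That is the average specified, and the emitter is essentially chlorophyll a throughout, so the rule should carry over.

Could acid lower absorption at 430 nm and imitate quenching? Free chlorophyll can lose magnesium in acid, but protein-bound chlorophyll does so very slowly at pH 5.5. Both halves also share the initial acid exposure. Moving the ratio from 0.60 to 0.50 would take about 17% less absorption, whereas I would expect a few percent at most, which absorption spectra can confirm.

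I also wonder whether the titrated half really relaxes. LHCSR3 protonation is reversible, and sonicated fragments with acetate present should not sustain much pH gradient, so its sensing residues should follow the medium. DCMU and weak light keep reaction centres closed in both halves, and dilution is matched.

I therefore expect fluorescence at pH 5.5 to be about 0.60 of that at pH 7.5. Equivalently, the titrated half should be about 1.67 times brighter, giving a non-photochemical quenching value near 0.67.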